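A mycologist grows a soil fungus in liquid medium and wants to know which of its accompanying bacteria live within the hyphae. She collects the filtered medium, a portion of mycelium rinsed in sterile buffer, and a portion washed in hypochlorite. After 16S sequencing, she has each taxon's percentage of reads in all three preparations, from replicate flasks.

Consider where the reads come from. Suppose a taxon contributes I internal and E external 16S copies to rinsed mycelium, while other bacteria contribute B. Ignoring amplification bias, its share is:

R = (I + E) ÷ (I + E + B).

Bleach leaves fractions a and b of the internal and external copies readable, along with B′ other copies, giving:

W = (aI + bE) ÷ (aI + bE + B′).

Equating W/R with the internal proportion assumes that a = 1, b = 0, and the denominators match. None of this was measured. W can shrink because the taxon is wholly external, because an internal resident has a plentiful extracellular stage, or because bleach damages internal DNA.

In algae, a true resident can slip from roughly a third of reads to below 5%. That evidence is narrow, DNA damage is unproven, and fungi may differ, so no value for a can be assumed.

Therefore, establish association by comparing R with the filtrate, quote R and W, and write "closely associated, location unresolved." Settle location by taxon-specific fluorescence in situ hybridization, using an antisense control and orthogonal confocal views.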